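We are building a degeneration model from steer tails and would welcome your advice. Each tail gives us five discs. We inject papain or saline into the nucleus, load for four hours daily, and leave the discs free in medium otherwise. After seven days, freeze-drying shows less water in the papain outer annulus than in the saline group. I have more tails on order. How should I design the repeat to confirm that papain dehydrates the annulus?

The most useful change is to add day 0 discs from those same tails. Saline-injected outer annulus can rise above its fresh water content, probably because dissection removes the tissues around it. Your papain discs could therefore be near native hydration, and repeating only the two cultured groups would never reveal it.

Support for this is limited, and other laboratories have had mixed results. Use your first tails to compare fresh with saline-cultured discs, and size the main experiment from that difference and its variability. Then proceed as follows.

1. Decide how small a difference from fresh tissue will count as a match.
2. Randomize within each tail to day 0, saline and papain. Process day 0 discs on dissection day, and keep rinses identical because they may add water.
3. Collect all cultured discs at one point in the loading cycle, such as after overnight recovery.
4. Take separate pieces of about 50 mg from the outer annulus, inner annulus and nucleus.
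5. Weigh them at once and freeze-dry to constant mass. Water (%) is 100 × (wet − dry)/wet.
6. Estimate all three pairwise group differences per region, accounting for tail and adjusting the confidence intervals for multiple comparisons.
7. Verify digestion by measuring glycosaminoglycan in dried tissue and medium. A freely swollen nucleus can lack about half its glycosaminoglycan with little change in water, and an outer annulus water gap does not prove digestion there.

Papain values below day 0 support your dehydration claim. If saline values are also above day 0, report both parts of the gap. If saline is elevated and the whole papain-minus-day-0 interval fits within your margin, say that papain discs lacked the swelling seen in culture. That would not show protection, and a merely nonsignificant difference would not establish a match.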